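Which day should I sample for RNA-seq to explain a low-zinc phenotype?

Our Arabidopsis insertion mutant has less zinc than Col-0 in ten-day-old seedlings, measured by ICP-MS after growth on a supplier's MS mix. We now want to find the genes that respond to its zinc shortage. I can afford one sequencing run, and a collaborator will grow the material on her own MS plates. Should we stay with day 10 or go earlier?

You can't choose a day until you know which medium gives the phenotype. Some commercial MS includes citrate, at 50 µM in one product, though the standard formula has none. This chelator can depress seedling iron and produce a roughly twofold zinc difference between otherwise similar genotypes. Your collaborator could therefore grow seedlings with no zinc gap to explain. Support for this is narrow, so test your mutant before paying for libraries.

Start by making MS from individual salts. All amounts here are final mg/L. Combine NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370 and KH₂PO₄ 170 with separately dissolved CaCl₂·2H₂O 440. Use 1000× stocks for H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. A light-protected 100× stock provides FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3. Confirm that no other additive brings in citrate.

Next, split the batch into 0, 50 and 100 µM citrate treatments, using 0, 0.5 and 1 mL of 100 mM stock per litre. Set each to pH 5.7 with KOH before adding agar and autoclaving. Pour your supplier's mix too, and ask what chelators and stabilisers it contains.

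Grow both genotypes on every medium. On day 10, take three or more pools of about 200 seedlings per combination, with ages matched exactly. Try to harvest again around day 13, because older seedlings may diverge without citrate.

Then work out mutant-to-Col-0 ratios for each metal and test the genotype-by-citrate interaction. If bought and homemade media disagree, see whether adding the product's citrate concentration reproduces its result.

Finally, sequence at an age where the gap appears on a defined medium. If it depends on citrate, include both genotypes with and without it and describe the phenotype as conditional. Either way, report the medium's source and citrate concentration.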